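A microbiologist would naturally assume that a colonised kidney stone gives a positive culture however it is crushed. But brief hand grinding can miss sparse organisms that bead beating recovers, probably because they stay locked in coarse fragments. Any test can read negative when surrounding material keeps target and detector apart.

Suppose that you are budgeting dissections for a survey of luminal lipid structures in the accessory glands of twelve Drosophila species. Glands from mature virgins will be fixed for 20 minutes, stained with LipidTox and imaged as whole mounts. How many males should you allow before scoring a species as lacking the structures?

The gland wall separates dye from secretion much as stone separates microbes from agar, although here something must get in, and pulverising would ruin the specimen. Some species' walls exclude the dye, so replication just repeats a false absence. No number of intact glands is enough. Reserve males for these steps instead.

1. Record every faint or negative whole mount as unknown.
2. Examine the lumen by differential interference contrast (DIC), preferably in living glands.
3. Puncture and stain further glands alongside a positive species. Confirm that contents remain, and image near the opening.
4. Repeat with LysoTracker Deep Red at 1:100 for an hour.
5. Enter "absent" only when exposed contents are negative with both dyes and DIC reveals nothing like the positive species' structures.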